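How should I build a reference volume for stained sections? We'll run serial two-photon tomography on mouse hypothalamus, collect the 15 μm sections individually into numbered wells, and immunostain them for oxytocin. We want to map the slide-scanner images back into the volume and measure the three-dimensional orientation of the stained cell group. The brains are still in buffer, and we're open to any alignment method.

Best answer: Shuffled sections are the usual headache, but your numbered wells take care of the order.

The less obvious issue is that your reference is itself pieced together sequentially. Minute errors with a common heading can skew such a reference, and everything fitted to it inherits the skew, however good the fit.

Block-face planes can look beautifully aligned locally while the top and bottom are up to a few hundred microns out, mainly in one direction. Repeated pressure from the blade is probably why. Your sections could register perfectly and still give the cell group a tilt that it never had.

Straighten the volume first, using spheres, whose cross-sections stay centred on one vertical line. Put roughly 90 μm fluorescent agarose beads in the embedding medium, choosing a label visible both in the two-photon images and on the scanner after staining. Aim for a few hundred per plane, with at least 20 for affine registration. Follow their centres across consecutive sections, solve for every plane's offset in a single weighted fit, and subtract the result. Then use the bead patterns to catch flipped sections, align coarsely, and fit an affine transform from each section's bead centres to the corrected volume.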